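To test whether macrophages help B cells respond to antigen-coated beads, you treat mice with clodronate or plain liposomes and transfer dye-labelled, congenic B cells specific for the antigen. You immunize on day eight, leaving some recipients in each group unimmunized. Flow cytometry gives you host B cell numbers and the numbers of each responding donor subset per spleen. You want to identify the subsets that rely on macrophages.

Why might counts suggest that nothing was primed properly?

Clodronate can greatly reduce the whole B cell pool despite the wait, dragging every subset down.

What should you calculate if it has?

Express each donor subset as a percentage of that spleen's B cells, and state the overall loss separately.

Does this always apply?

No. Data are scarce and other laboratories' findings conflict, so inspect your totals and unimmunized controls. Equal baseline donor frequencies favour percentages, whereas equal baseline donor numbers favour counts.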